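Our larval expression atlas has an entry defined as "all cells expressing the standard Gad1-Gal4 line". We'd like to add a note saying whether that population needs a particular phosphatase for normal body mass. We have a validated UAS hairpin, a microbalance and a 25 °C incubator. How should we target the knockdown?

Choosing cells by one marker can pull in strangers, much as a Listeria typing PCR files some other serotypes under 1/2b because they share its bands. But that error needs a gap between the marker and the category being claimed.

Such a gap opens when Gad1-Gal4 and VGAT-Gal4 are both read as "GABAergic". They label different, partly GABA-negative larval cells, and VGAT-Gal4 includes insulin-producing growth regulators that need testing and subtracting regardless of insulin readouts.

Your category is the driver's own pattern, so every targeted cell belongs by definition. Simply cross that Gad1-Gal4 line to the hairpin. Weigh staged larvae by sex against both parental controls, and record any requirement under the existing heading.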